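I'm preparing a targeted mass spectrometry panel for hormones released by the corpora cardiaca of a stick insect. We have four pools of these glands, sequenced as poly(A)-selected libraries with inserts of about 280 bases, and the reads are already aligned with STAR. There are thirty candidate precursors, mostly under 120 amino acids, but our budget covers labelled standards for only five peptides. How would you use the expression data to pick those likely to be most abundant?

Libraries like yours are made from fragmented RNA, so reads come from untranslated regions as well as from the coding sequence (CDS). In some small peptide genes, a long 3′ untranslated region is covered far more deeply than the CDS. The cause is unknown and the documented examples are few, but the resulting TPM can make a trace peptide look dominant. I would therefore choose your standards by CDS coverage.

First, confirm the thirty CDS annotations against your alignments. Work from these genome alignments, since your inserts are too long for reliable quantification against isolated CDSs.

Second, obtain mean per-base depth across every CDS, splitting multimappers fractionally and counting overlapping mates once. In each pool, multiply the gene's depth by a million and divide by the total for all coding genes. Order the candidates by their four-pool average.

Third, examine the tracks before buying anything. Each choice needs good coverage through its mature peptide. Demote any whose high TPM comes mainly from deep coverage beyond the stop codon.

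Your panel will then test these predictions, which cannot account for translation, processing or peptide lifetime.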